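It is easy to assume that a fungal spore untouched by a wall dye must be sheltered inside an airway cell. But spores outside also stain faintly, probably because the cells halt germination and leave less wall to stain. Three-dimensional imaging shows far less uptake.

It is equally tempting to take a receptor-binding probe's count as all the T cells recognising an antigen. In tumors, impaired cells specific for a self antigen can be missed, probably because their receptors hold the probe poorly. Both readings overlook a change in state that makes the target harder to detect.

Exercise.

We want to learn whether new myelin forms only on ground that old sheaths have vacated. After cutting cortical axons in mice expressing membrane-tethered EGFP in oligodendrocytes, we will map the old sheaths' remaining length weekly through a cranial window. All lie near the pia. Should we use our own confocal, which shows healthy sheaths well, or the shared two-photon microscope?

Solution. Calling a place vacant requires that its occupant would still be visible after changing state. Otherwise weak signal becomes false absence. The old sheath stands where the spore and T cell stood, although the mechanisms differ. Deprived of its axon, it can persist as bright pieces linked by dim membrane. Confocal can miss the links, probably because they are too faint, so we would probably overstate loss and map occupied ground as cleared.

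Choose the two-photon microscope, which can show those links, for every session. Use 920 nm and 1.5 µm z-steps, and establish settings on sheaths already without axons. Search apparent breaks in individual slices at raised contrast, and mark as vacated only shortened ends and signal-free stretches exceeding about 1.5 µm.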